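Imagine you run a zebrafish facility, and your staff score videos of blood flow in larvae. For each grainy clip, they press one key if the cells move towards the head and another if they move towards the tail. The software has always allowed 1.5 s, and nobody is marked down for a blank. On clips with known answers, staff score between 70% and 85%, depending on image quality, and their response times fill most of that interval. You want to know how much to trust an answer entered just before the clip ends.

You might say that a late answer on a good clip should still be fairly reliable. A diffusion model with fixed bounds agrees, because every answer must clear the same hurdle and the timer just removes the stragglers.

But your staff have that timer in their heads. People appear to lower the hurdle as time drains away, even when a blank costs nothing. By the end, almost any scrap of evidence will do. So expect very few blanks, and expect accuracy to crest early and then sink steadily to about a coin toss. That goes for good clips too. They just have further to fall.

Now, this account comes from practised adults in laboratory motion tasks, and labs don't all agree. Here is how you test it on your scorers.

First, count blanks for each person at each image quality.

Second, fit individual answers against response time, using logit(p) = b0 + b1·min(RT − a, 0) + b2·max(RT − a, 0). That is two joined lines in log odds. Keep b1 nonnegative to soak up hasty guesses, and locate the join, a, by a grid search on squared error.

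Third, plug in 1.5 s and put a confidence interval around the group mean. Don't substitute your slowest bin, whose earlier answers pull it upward.

Fourth, ask whether you have a sharp decline, a finish near chance and rare blanks together. Variation in drift can mimic the decline, but it only gets near chance by producing too many blanks.

Fifth, fit models with and without a common rising urgency signal in both accumulators. Give both drift variability, and let the data set the signal's offset and shape. Examine predicted blanks and late accuracy, because BIC mostly reflects the plentiful earlier trials.

Finally, remember that you are partly extrapolating. Make sure the response times tail off smoothly, and that your regression doesn't also report chance for data simulated with fixed bounds.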